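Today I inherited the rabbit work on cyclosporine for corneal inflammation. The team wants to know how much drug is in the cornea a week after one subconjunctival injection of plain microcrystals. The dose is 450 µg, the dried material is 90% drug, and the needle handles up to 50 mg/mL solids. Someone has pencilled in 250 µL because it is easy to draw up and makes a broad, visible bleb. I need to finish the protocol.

The pencilled volume could matter more than anything else here. My instinct says that more contact means more absorption, but that counts only the way in. A broad bleb also meets more conjunctival capillaries and lymphatics, which may carry the drug away. With slowly dissolving crystals, a small, concentrated injection can give several times higher tissue levels a week later.

How small can I go? I divide the dose by the loading fraction times the highest injectable solids concentration: 450 µg/(0.9 × 50 µg/µL) = 10 µL. Settling and dead space could take much of that dose, so I'll expel practice shots into vials and assay them.

Since the target is cornea, I'll place the depot anteriorly, noting any backflow.

I'll keep 250 µL as a comparison, with exactly the same masses of drug and stabilizer. I must dilute with saline, since extra vehicle would add excipient. For a 25-fold volume difference, my working expectation is a 3- to 20-fold advantage, and I'll plan on the bottom of that range.

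For 80% power at two-sided 5% significance, I need roughly 1 + 16(s/ln R)² rabbits per group, where s is the standard deviation of natural-log concentrations and R is the fold difference. Guessing s = 0.8 with R = 3 gives ten. A pilot should replace that guess.

The quantification limit has to suit the 250 µL group, and the assay should cover active metabolites. I'll check melanin binding too. If it matters, I need pigmented rabbits, and any retina we collect must be separated from choroid and pigment epithelium.

Finally, I'll measure drug left at the injection site soon after dosing and at a late time. Drug missing from the outset points to reflux or a short dose, while quicker disappearance points to clearance.

I want those checks because the evidence is slim and the mechanism is conjecture. I wouldn't assume the same benefit for a solution, a polymer-controlled formulation or an early peak.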